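Dear student,

A slow second rise sometimes appears in voltage-dye recordings from a mouse's right ventricle. It probably comes from the septum glowing through the thin wall, but it gets attributed to the wall itself, which then seems to activate late.

Similarly, proteins freed by digesting a bacterial wall are easily declared covalently anchored, though some were only lodged in it. The mechanisms differ, but each method lumps a structure together with whatever lies against it.

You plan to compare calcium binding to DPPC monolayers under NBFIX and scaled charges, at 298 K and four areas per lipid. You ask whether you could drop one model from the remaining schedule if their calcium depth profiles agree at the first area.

Your stopping rule lumps neighbours together too, so it can make proximity look like binding. Hydrated ions between the headgroups are your septal glow and your lodged protein. In phosphatidylcholine bilayers, they let profiles agree even though NBFIX greatly reduces direct contact. I suspect that monolayers behave likewise, in which case you would cancel the very runs that reveal a difference.

Let contacts decide. Count each calcium once if it is within 0.325 nm of a phosphate or carbonyl oxygen, checking that cutoff against the first minimum of each calcium–oxygen radial distribution function. Compare ions per lipid at matching bulk concentration. If I am right, NBFIX should fall clearly lower. Packing may matter, so keep both models unless their counts agree at your tightest and loosest areas.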